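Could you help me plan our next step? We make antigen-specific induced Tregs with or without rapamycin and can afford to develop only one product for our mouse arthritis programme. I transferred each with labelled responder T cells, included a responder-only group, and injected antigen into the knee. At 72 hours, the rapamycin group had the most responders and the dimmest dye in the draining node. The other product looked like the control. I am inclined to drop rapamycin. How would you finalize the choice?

Your whole ranking rests on one draining node at one early time. By then, divided responders may already be leaving control nodes. Antigen-specific Tregs appear to hold such cells back, and they can start dividing about a day after responders, so retention may show before suppression does. The rapamycin product could be your better one. Keep both until you have done the following.

First, run responders alone to find consecutive days covering early division, appearance in the spleen and declining node counts. Try days 3, 4 and 5.

Second, harvest all three groups on each of those days, with at least three to five mice per group per day. Take the draining node, spleen, a distant node and the injected joint's synovium. Obtain absolute responder counts, excluding transferred Tregs by a congenic marker. Spend your budget here first.

Third, compare dye profiles for every site and day. If generation i contains Nᵢ cells, calculate expansion as ΣNᵢ/Σ(Nᵢ/2ⁱ), skipping samples with too few divided or undivided cells to fit. This will not rescue your existing files, since the emigrants are missing. The dye also stops resolving at around nine divisions, which can shrink late differences.

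Fourth, stain with Annexin V and a viability dye to see whether death explains missing cells. Add CXCR3 for a Th1 response, because weaker homing could also lower joint counts.

Then favour the product that reduces dilution and counts across sites without raising apoptosis. A crowded node with a sparse spleen and joint suggests retention, especially if it keeps filling while control nodes empty.

The retention idea comes from cell distributions in infection and may not carry over to joints. Before committing, give FTY720 daily from just before challenge, with and without your chosen Tregs. Verify that the spleen has almost no divided responders. Any remaining proliferation deficit is then hard to attribute to egress.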